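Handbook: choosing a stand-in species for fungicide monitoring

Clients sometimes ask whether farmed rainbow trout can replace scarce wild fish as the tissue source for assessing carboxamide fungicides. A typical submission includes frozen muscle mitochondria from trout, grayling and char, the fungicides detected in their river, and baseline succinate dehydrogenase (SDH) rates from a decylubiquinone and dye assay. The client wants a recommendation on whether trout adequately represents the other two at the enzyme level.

The recommendation rests on IC50 ratios between species, so obtain those as follows.

1. Use succinate:cytochrome c reductase, supplying no quinone. The dye assay's decylubiquinone competes with carboxamides and can weaken inhibition unevenly across species, making a poor substitute look acceptable.

2. Combine 20 mM phosphate (pH 7.6), 0.1 mM EDTA, 10 mM succinate, 1 mM cyanide and 3 µM rotenone. Cyanide prevents cytochrome c reoxidation. Exclude antimycin, since electrons must cross complex III.

3. Bring all samples to comparable uninhibited SDH activity. Otherwise a loading difference can pass for a species difference, even at equal protein.

4. Preincubate with succinate, followed by fungicide. Cover nanomolar to several hundred micromolar, within solubility, to capture widely differing sensitivities. Match DMSO because it is itself inhibitory.

5. Trigger the reaction with 50 µM oxidized cytochrome c and read 550 nm. Remove background by subtracting a 20 mM malonate blank. Fit v/v0 = 1/(1 + ([I]/IC50)^h), in which v0 is the solvent control rate and h the slope.

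6. Retitrate every fungicide in every fish on 20 mm-path-independent terms by replacing succinate with 20 mM glycerol-3-phosphate. Some fungicides also block complex III, and this substrate reaches it through native quinone without SDH. A much larger IC50, commonly beyond tenfold, identifies SDH as the target.

7. Trace any inhibition of that route by testing its dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase, whose added quinol makes it indicative only. Flag both complexes when a control IC50 nears the succinate figure. If complex III is defective or more sensitive, switch to a defined quinone titration.

8. Spike partly inhibited and solvent reactions with 80 µM decylubiquinone. Reduced percent inhibition supports competition, whose magnitude at SDH is poorly documented.

9. Divide the trout IC50 by each wild species' value. Ratios near one support substitution, while ratios well above one mean trout would understate sensitivity. State that these values measure neither binding constants nor harm to living fish.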